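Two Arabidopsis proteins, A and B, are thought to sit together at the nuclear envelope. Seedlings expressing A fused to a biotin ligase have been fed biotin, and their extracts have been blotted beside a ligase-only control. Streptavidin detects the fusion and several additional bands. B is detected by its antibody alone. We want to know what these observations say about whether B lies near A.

A streptavidin band records biotin that a protein has actually accepted. For that to happen, copies must be present, lie within roughly 10 nm of the ligase, and offer reactive sites. As a rough guide, then, S ≈ N × P × R, where S is signal, N is nearby amount, P is a proximity factor and R is readiness to accept biotin.

With A as bait, B's signal contains R(B). A blank could reflect a small P or a small R(B), so it cannot establish separation.

Now put the ligase on B. The signal on A contains R(A), which bypasses the doubtful term. Meanwhile, B's own fusion is necessarily close to the enzyme, so faint labeling despite ample protein implicates R(B).

Accordingly, make that fusion, verify its localization, and align antibody and streptavidin strips, keeping the control. Strong A with faint tagged and endogenous B supports proximity and suggests a poor substrate. Strong self-labeling raises tag position or abundance as explanations. Two blanks remain inconclusive. The relation is qualitative and cannot supply distances.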